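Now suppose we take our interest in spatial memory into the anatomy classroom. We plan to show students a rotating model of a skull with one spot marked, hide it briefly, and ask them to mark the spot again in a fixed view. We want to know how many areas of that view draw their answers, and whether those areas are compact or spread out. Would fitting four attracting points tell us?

Each answer mixes noise with shared bias, and relaying answers between people gathers them into graded clusters. On simple shapes these favor edges and vertices, outnumbering the classic prototypes; in scenes, even 20 prototypes fit poorly. Asking for four merely returns four.

That holds for static grayscale pictures, but isn't established for rotating skulls. So try relaying answers until their distribution settles, then smooth it, noting smoothing and viewing time with any count. Build a prototype fit from equally many responses. Then see whether fresh, unrelayed errors follow its directions or climb the density, and keep the better predictor.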